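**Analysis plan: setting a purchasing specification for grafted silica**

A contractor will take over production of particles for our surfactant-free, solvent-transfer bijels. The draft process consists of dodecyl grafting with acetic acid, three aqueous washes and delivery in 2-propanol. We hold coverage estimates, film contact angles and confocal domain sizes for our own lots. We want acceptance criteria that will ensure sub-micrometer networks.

The primary criterion will be the pH measured just before the silica leaves water. We will require adjustment to 7–8 with 0.1 M NaOH, since the drafted process ends near 3. The added ionization persists in alcohol and can reduce domain width about tenfold, although adsorption arguments favor less charge. A contact angle limit could pass both kinds of lot.

Coverage limits will be derived only from adjusted material, starting around 13% at pH 8 and 17% at pH 7. These values may vary between silicas, so we will verify them on full fiber cross sections.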